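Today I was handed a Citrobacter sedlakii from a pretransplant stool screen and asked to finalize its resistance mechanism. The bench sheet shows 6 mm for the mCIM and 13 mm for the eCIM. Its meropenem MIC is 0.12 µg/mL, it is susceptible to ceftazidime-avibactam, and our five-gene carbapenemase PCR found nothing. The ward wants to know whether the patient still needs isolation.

Ordinarily I would call a gain of at least 5 mm a metallo-β-lactamase, but that assumes EDTA acted on the enzyme. With so many cells, chromosomal SED-1 could degrade meropenem, and EDTA might simply suppress them, although that mechanism is unproven.

I cannot clear the patient either, since true producers can show low MICs, negative PCR and ceftazidime-avibactam susceptibility. I will repeat the mCIM using imipenem with and without relebactam, beside serine and metallo-enzyme controls. If relebactam restores the zone, that supports a serine enzyme. Otherwise, I will sequence. Isolation continues until this is resolved.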